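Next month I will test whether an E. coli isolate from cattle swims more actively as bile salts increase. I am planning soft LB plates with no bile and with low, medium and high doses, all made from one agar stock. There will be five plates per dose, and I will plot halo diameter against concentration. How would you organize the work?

Start with a day of uninoculated plates. Bile salts can loosen soft agar and increase halo size, so your curve risks overstating any change in the bacteria. At incubation temperature, record how deep identical small beads settle in a fixed period at every dose, including the lowest.

If all depths match the control, keep one agar concentration.

If some doses let the beads sink further, try supplementing each of those with agar until it matches. Let only the beads guide this, because equalizing halos would flatten any real response. Then run the supplemented plates beside the originals and the bile-free control.

Should the extra spread vanish on supplemented plates, softness most likely produced it. Should it persist, bile could be wetting the surface or affecting the cells, and diameters will not distinguish the two.

For any remaining difference, measure growth rates and film broth cultures at each dose for speed and motile fraction. If swimming increases and growth does not explain the halos, report greater motility. Otherwise, report greater spreading without assigning a cause.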